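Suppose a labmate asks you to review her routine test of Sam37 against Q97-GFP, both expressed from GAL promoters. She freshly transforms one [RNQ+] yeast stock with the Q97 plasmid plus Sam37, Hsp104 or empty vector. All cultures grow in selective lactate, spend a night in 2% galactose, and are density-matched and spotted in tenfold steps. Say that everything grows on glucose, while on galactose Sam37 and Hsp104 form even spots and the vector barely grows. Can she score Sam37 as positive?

The night in galactose, which the empty vector shared, is what makes these plates straightforward to read.

This kind of assay misleads when cells carrying GAL-driven Q97-GFP and a GAL-driven suppressor go straight from lactate onto galactose agar. Even Hsp104 then produces only scattered colonies, and someone who writes those off as spontaneous escapers throws away real hits. Her cells were induced before they reached the plate, so that concern does not apply. With her schedule, working suppressors give uniform growth and inactive candidates still fail.

The rest of her comparison is sound too. Fresh transformants from a single stock share a history, and the glucose plate shows that viable cells were spotted for every strain. Hsp104 shows what rescue looks like, while the inhibited vector shows that Q97 remains toxic after the same handling.

She can therefore read the plates in the ordinary way, comparing Sam37 with the vector at each dilution. Sam37 clearly outgrows it, so she should photograph the plates and record a positive.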